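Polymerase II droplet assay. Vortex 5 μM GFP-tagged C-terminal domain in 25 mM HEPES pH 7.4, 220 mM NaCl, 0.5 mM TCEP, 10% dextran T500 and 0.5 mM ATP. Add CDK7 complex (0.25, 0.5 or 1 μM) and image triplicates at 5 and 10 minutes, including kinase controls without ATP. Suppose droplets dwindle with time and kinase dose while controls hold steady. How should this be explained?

CDK7 phosphorylates serines in the heptad repeats of the C-terminal domain, chiefly Ser5. The added negative charge makes the chains repel one another and weakens the contacts that hold droplets together. More enzyme or more time means more phosphate per chain, which fits both trends. The steady controls show that neither the kinase protein alone nor ten minutes of standing removes droplets.

Those controls lack ATP, so one might ask whether ATP itself dissolves the droplets. Its general solubilising action usually requires several millimolar or more, roughly ten times the amount here, and 0.5 mM adds little ionic strength to 220 mM NaCl. Moreover, every complete reaction starts with the same ATP concentration, so a direct effect would not explain why droplets are lost faster as the kinase rises from 0.25 to 1 μM.

The droplets dwindle because CDK7 phosphorylates the C-terminal domain, reducing its self-association and releasing it into solution.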